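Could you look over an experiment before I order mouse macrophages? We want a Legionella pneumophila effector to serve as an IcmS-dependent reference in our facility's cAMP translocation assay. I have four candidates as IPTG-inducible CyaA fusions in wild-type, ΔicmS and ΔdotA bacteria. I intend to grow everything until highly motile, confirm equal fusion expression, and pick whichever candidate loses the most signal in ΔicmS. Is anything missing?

Move your harvest earlier, or you could select a reference that does not need IcmS at all. On reaching stationary phase, the ΔicmS strain destroys the coupling protein DotL, which weakens export of independent effectors too. Wild type keeps its DotL, so equally motile cultures with equal fusion bands still make an unfair comparison.

Begin with hourly DotL blots along both growth curves to see when the mutant's band fades. For the assay, add IPTG in early exponential phase, allow roughly 2.5 hours, and collect in late exponential phase, ahead of that decline. The secretion apparatus is already active then. That induction length is not a proven optimum, so check that the fusions are detectable and comparable.

Spin equal numbers of washed bacteria onto the macrophages and read cAMP an hour later. Subtract the ΔdotA signal, then divide mutant by wild type. Include RalF, which should give about one, and SdeA, which should give much less. If RalF is low despite equal expression, collect sooner before choosing your reference.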